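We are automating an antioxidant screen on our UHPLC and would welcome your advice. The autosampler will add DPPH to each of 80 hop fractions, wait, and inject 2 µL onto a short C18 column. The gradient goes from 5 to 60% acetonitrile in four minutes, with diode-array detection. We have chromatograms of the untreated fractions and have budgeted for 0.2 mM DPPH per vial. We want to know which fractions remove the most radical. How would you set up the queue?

Put a DPPH-only concentration series at the head of the queue, and hold the fractions until you have read it. Because your autosampler mixes before injection, the radical travels through the column, where water-rich conditions reduce some to DPPH-H. Four-minute runs offer little protection, as the loss depends mainly on water content. At 0.2 mM, blanks and active fractions could all show no radical. Adding DPPH after the column would be a different case, to which this threshold does not apply.

**Before the screen.** With no acid in either bottle, program 2 µL injections of 0.5, 1, 1.5, 2, 2.5 and 3 mM methanolic DPPH on the four-minute gradient. Acid would introduce extra peaks and blur the pair you need. Record 517 nm for the radical and 330 nm for DPPH-H, which precedes it and has no 517 nm band.

Have the software plot the radical/DPPH-H area ratio against concentration, then select a level where it has stopped climbing. Narrow UHPLC peaks can be tall, so verify that the detector remains linear there. Budget provisionally for 2.5 mM. That number comes from a single system with larger injections, and yours may differ. Extend the series if necessary, and repeat it after altering the column, gradient or injected volume.

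**During the screen.** For 2.5 mM, dispense 50 µL of 3 mM reagent onto 10 µL of fraction, concentrated to suit the extra radical. Stagger the additions so that every vial waits 50 minutes. Score each as 100 × (1 − sample area/control area) at 517 nm, and dilute the strongest for retesting.

**For validation.** Queue flavone alone and with DPPH, expecting no change in either compound's peak. Repeat a few hits from 30% acetonitrile. Check the calibration intercept for residual loss, which inflates scores, and derive any absolute figures from concentrations inside the calibrated range.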